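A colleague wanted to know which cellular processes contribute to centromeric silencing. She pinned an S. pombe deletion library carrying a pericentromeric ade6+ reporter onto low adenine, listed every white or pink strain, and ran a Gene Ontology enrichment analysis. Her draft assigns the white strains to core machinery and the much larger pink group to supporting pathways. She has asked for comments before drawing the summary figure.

Intermediate colour is a much poorer sign of a silencing defect than intermediate growth without adenine, with perhaps a quarter the proportion of known silencing genes. Her white group is probably sound. The pink group dominates her input, though, so the supporting pathways could reflect pigmentation. The gene list needs rebuilding before the figure is drawn.

She should repin the full library in quadruplicate on PMG lacking adenine, with a supplemented copy to expose sickness. Wild type, clr4Δ and sir2Δ provide references, and the plates are ready when sir2Δ exceeds wild type, after about five days at 32°C. Of four growth categories (strong, intermediate, slight and wild type), the first two form the new list. Colour should neither exclude a strain nor earn it a place.

Because the advantage is not widely tested, she should compare known-gene fractions across categories for both readouts and confirm that mild mutants are retained. She can then rerun the enrichment against all strains scored. Any new pathway needs verified deletions and at least twofold elevated native centromeric transcripts before she claims it.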